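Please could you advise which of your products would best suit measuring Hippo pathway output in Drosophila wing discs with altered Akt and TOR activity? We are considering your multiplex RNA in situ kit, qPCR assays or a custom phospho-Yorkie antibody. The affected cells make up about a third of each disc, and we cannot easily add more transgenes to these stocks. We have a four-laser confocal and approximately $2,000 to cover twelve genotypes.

The multiplex RNA in situ kit is the best fit. It needs no extra transgenes and lets you compare affected cells with their neighbors in the same disc. Start with probes for the Yorkie targets expanded and Diap1, plus a housekeeping transcript, since Akt and TOR can change overall RNA content. Your four lasers will cover these and DAPI, but if you need a channel to identify the affected cells, use it for your existing marker or a GAL4 probe and run the targets separately. Don't substitute DIAP1 antibody staining, since high TOR can lower the protein without a detectable change in Yorkie activity.

Pilot on your control and strongest genotype, including a no-probe sample and, ideally, a separate Yorkie knockdown to confirm that you can detect a decrease. Then image about ten discs per genotype at fixed settings, reporting the ratio of affected to unaffected tissue against the same regions in controls. Use mean intensity or spots per volume, because cell size will differ.

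Whole-disc qPCR would dilute a twofold increase to about 1.3-fold, so it is better for confirming large effects. A custom phospho-Yorkie antibody could consume your budget and take months, and it would not measure output. TOR inhibition can leave Yorkie less phosphorylated and more nuclear, so it looks active even as its targets fall.

One set of probes serves all twelve genotypes, and ten discs fit in one small hybridization. Request a quote for about 30 to 40 reactions, including detection reagents, to check that duplicates and a pilot fit within $2,000.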